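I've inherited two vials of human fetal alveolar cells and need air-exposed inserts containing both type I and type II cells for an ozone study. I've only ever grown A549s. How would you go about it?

I'd expand the cells as organoids, then differentiate them on inserts. Unlike A549s, they lose identity quickly on plastic in serum, so pilot with one vial and check the supplier's thawing instructions.

1. Thaw into Matrigel droplets in serum-free medium with 3 µM CHIR99021, 10 ng/mL FGF7 and 10 µM SB431542, ideally using a complete published fetal lung recipe. Include 10 µM Y-27632 for 48 hours. Bank cells by passage 2.

2. Dissociate gently with TrypLE and seed Matrigel-coated, 0.4 µm inserts at about 300,000 cells/cm². Keep them submerged in that medium for 7 to 14 days, since fetal type II cells accumulate after confluence and an early airlift can leave fewer. Timing may differ after organoid expansion, so stain spares for HTII-280 to see when it plateaus.

3. Then add 50 nM dexamethasone and 0.1 mM each of 8-bromo-cAMP and IBMX to mature type II cells. Airlift and feed basally every two days.

4. After a week, if type I cells are scarce, withdraw CHIR and FGF7. Compare two, four and six days, since prolonged withdrawal costs you type II cells. If conversion is poor, try 10 µM LATS-IN-1.

5. Confirm type II cells with HTII-280 (pro-SP-C also labels immature cells), and type I with HTI-56, or AGER and caveolin-1. Look for stable TEER and a dry surface.

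For ozone, pilot 0.1 to 0.5 ppm for one to two hours, humidified, alongside filtered-air controls, because drying alone causes injury.

If the mixture proves unreliable, expose separate type I and type II enriched inserts. If expansion fails, buy ready-made alveolar inserts.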